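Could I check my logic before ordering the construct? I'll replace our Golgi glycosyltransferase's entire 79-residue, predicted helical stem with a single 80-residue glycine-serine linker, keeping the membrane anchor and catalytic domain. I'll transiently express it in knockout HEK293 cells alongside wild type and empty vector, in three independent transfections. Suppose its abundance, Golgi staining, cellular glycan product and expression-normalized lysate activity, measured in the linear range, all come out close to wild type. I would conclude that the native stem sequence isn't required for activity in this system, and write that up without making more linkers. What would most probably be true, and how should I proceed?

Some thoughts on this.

Your claim is that the native sequence is unnecessary, and one working replacement can establish that. A failed linker would be ambiguous, since length, stiffness or folding could each be responsible. So what matters is whether anything could make this one look successful when it isn't.

Transient overexpression is my first thought, because excess enzyme can saturate the cellular glycan readout and hide a weak catalyst. But you also have lysate activity in the linear range, normalized to expression, which would expose a substantial catalytic defect. Residual endogenous activity or a compensating enzyme would appear in the empty vector cells, and the knockout leaves no native copy to escort the mutant to the Golgi.

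Next I wonder whether the linker is really inert. Serine-glycine motifs can acquire xylose in the secretory pathway, and removing a stem can change proteolytic shedding. Yet a modified linker still lacks the native sequence, and matching abundance and staining argue against a consequential change in the Golgi pool. Those possibilities would matter if you claimed that any flexible tether works. Similarly, you have kept the residue count and haven't resolved individual cisternae, so spacing and fine sorting remain open, but your conclusion depends on neither.

If the results come out as described, it is very likely that the native stem sequence is dispensable for activity in this system. Order the construct, run the three transfections, and write it up without more linkers, describing it as a length-matched replacement that supports activity close to wild type under transient expression in knockout HEK293 cells.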